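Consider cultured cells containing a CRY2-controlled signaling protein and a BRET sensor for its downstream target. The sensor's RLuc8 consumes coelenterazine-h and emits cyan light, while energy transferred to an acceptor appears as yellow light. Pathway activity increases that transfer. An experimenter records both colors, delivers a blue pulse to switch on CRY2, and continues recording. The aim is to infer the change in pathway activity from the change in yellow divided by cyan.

Stimulate at 490 nm for about 100 ms, excluding wavelengths near 440 nm. To see why, write R = Y/C. Light near 440 nm, close to CRY2's peak, can suppress emission for up to about two minutes. With fractional yellow and cyan losses y and c, R becomes R(1 − y)/(1 − c). Because c exceeds y, the ratio rises without signaling. At 490 nm CRY2 still activates, while both losses are negligible and the factor approaches one. Evidence is limited, so verify a flat ratio in pulsed, substrate-loaded sensor cells lacking CRY2.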